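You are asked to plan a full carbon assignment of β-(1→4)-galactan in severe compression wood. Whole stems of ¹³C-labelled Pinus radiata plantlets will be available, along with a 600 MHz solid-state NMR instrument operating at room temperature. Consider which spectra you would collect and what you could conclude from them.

Would a sparse INADEQUATE spectrum mean that little galactan is present?

No. In this wood, it distinguishes only about two of six carbons even when galactan is plentiful. Partial rigidity and disorder are the likely cause, although overlap with cellulose could explain much of the difficulty. The remedy is the same either way.

How do you obtain the remaining shifts?

Measure compression and opposite wood by 2D cross-polarisation proton-driven spin diffusion with 30 ms mixing, keeping acquisition and processing identical. Slice both at 78.5 ppm for 4-linked galactose and 69.5 ppm for terminal galactose. Multiply each opposite-wood slice by k and subtract it from the corresponding compression slice. Begin with k matching cellulose C4 at 89 ppm, and accept only full galactose patterns that keep their positions as k changes.

Can the resulting peak areas tell you the galactan content?

They cannot. Cross polarisation favours rigid material, some galactan is subtracted with the opposite wood, and other polymers also differ between the tissues. Report the result as an assignment only.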